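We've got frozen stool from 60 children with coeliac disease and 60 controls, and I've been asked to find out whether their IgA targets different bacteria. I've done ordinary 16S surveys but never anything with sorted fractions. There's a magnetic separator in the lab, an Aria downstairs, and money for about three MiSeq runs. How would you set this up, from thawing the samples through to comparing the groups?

I'd separate magnetically and use the Aria to measure coating and purity. Sequencing presort, positive and negative fractions gives 360 libraries plus controls, which fits three V4 runs (2 × 250) at roughly 50,000 reads each. Pilot six spare samples first.

- Thaw 100 mg on ice, homogenise in 1 ml PBS, spin at 50 g for 15 minutes and filter the supernatant (40 µm).
- Wash twice in PBS with 1% BSA (8,000 g, five minutes) and save a presort aliquot.
- Block with 20% mouse serum, then stain with mouse anti-human IgA-PE for 30 minutes on ice, titrating around 1:50.
- Wash, add anti-PE beads for 15 minutes and separate, passing positives through twice. If enrichment stays poor, sort on the Aria instead.
- Record percentage coating against an isotype control, then bead-beat and extract all fractions identically.

Balance cases and controls within every batch, keeping each child's fractions together. Include a mock community and buffer blanks, since sparse positive fractions show contamination readily.

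Record each child's depth imbalance as log2(positive reads/negative reads), using raw totals, since unequal depths may shift scores even after rarefying. Score taxa with the probability ratio in IgAScores, dropping those too rare to measure. Compare groups by regression, adjusting for age, sex and batch, with false discovery correction. Add imbalance as a covariate to see whether it matters, and report both versions.

Before thawing, check who is already gluten-free and who has IgA deficiency, which is commoner in coeliac disease and needs separate analysis.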